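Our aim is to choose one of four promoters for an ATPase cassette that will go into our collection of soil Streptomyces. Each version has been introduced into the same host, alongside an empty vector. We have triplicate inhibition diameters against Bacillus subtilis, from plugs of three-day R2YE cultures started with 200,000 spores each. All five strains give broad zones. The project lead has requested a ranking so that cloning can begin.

Promoters will be ranked on new plates started with about 10³ viable spores. The existing inoculum may have induced production in every strain, probably by exhausting nutrients, leaving little for an ATP drain to add. A ranking of those zones could mostly reflect noise.

Each 9 cm dish will hold 20 mL of R2YE with no phosphate supplement. Plugs will come from comparably covered areas after two, three and four days at 28 °C. Because support for this density effect is limited and laboratories disagree, we will also plate 10⁴ and 10⁵ spores to test it in our host.

We will rank at a condition giving reliable growth and small empty-vector zones. An extract dilution series will supply b, the diameter gained per tenfold rise in concentration. Assuming similar active compounds, each promoter's fold effect is roughly 10^(Δd/b), where Δd is its diameter minus the control's. Dry weights from cellophane cultures will flag gains due to growth.

The winner must hold up in an independent repeat. No version will be called inactive until mycelium and agar extracts have been compared on a single LC-MS instrument.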